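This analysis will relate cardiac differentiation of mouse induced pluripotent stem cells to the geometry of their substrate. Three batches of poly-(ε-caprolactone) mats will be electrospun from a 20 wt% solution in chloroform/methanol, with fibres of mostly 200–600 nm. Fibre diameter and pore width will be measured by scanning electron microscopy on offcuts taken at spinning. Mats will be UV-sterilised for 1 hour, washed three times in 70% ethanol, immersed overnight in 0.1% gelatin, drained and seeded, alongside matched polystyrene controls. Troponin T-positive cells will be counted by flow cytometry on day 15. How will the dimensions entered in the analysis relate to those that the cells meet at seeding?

Let's put the dry offcut on one side of the board and the seeded mat on the other. Between them lie UV, ethanol and a night in gelatin. The polystyrene controls have no fibres, so they can't cancel any change in geometry, and we have to size up these steps directly.

First, could the gelatin fill pores or bury fibres? At 0.1%, it is well below the concentration needed to gel, and it adsorbs as a layer roughly a few nanometres thick. Even 5 nm all round adds only 5% to a 200 nm fibre and under 2% to a 600 nm one, while the pores are probably around a micrometre or more. The liquid left after draining holds just 1 mg of gelatin per mL, enough to occupy about a thousandth of the pore volume. Bridging films would need much more gelatin or a drying step, and we have neither.

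Second, could sterilisation shrink or fuse the mat? Ethanol can shrink amorphous polyester fibres by lowering their glass transition and letting stretched chains relax. But polycaprolactone is already far above its glass transition, about −60°C, and is held in shape by crystallites that melt near +60°C. Aqueous ethanol doesn't dissolve them and swells the polymer very little. An hour of UV may alter surface chemistry slightly, but it shouldn't move fibres, and overnight hydrolysis is negligible. We would need changes of tens of percent to blur a threefold range of diameters, and none of these steps is likely to come close.

So we expect the dimensions entered in the analysis to match those the cells meet at seeding closely, roughly within a few percent and comparable to the uncertainty of the microscopy. The cells will find the same 200–600 nm fibres and open pores under a thin protein coat, and we can use the offcut measurements without correction.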